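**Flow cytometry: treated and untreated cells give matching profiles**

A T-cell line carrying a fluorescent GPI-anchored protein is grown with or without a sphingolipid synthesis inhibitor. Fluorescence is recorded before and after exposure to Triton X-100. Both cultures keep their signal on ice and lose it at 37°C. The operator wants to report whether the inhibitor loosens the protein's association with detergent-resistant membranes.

Add an intermediate extraction temperature before reporting. Cold can preserve even weak association, and 37°C disrupts even strong association, so a cytometer can miss a difference just as a blot can. Try several temperatures on untreated cells, starting around 20°C, which is only a lightly tested guide. Choose the one where fluorescence first begins to fall. Extract both cultures there in a controlled block for identical times, and compare the fraction of signal retained across at least three biological replicates. Greater loss from treated cells only there indicates weakened association.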